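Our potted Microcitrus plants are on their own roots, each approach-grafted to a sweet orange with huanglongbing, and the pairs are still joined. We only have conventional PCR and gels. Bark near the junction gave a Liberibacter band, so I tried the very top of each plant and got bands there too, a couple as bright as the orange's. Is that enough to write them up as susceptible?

Test leaf midribs and young flush separately from bark, repeatedly, before calling anything susceptible. The attached orange can keep supplying bacteria, as an infected rootstock would, and PCR amplifies dead ones too. Even bright bands from the top can accompany negative leaves and noninfectious wood.

Next, graft apical budwood onto healthy sweet orange and check recipient leaves after 12 and 24 months. Lastly, prune to 5 cm above the junction and test the regrowth 30 days later. Run susceptible plants alongside. Only reproducible leaf infection or control-like transmission justifies "susceptible."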